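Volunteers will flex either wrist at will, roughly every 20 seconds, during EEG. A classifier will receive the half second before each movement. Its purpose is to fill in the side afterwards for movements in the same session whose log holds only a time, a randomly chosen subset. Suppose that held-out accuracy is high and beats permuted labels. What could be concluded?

Model answer: The epochs are selected by an event that the subject times. Accuracy in such epochs can be raised by mere persistence of the signal, because a state present at the event was also present shortly before, and its uneventful appearances go uncounted. This misleads when accuracy is read as forecasting: the apparent lead may be only the relaxation time.

That effect may well occur here, but nobody is forecasting. Each epoch to be labelled precedes a movement known to have happened, and is selected exactly as the test epochs were. Whatever separates left from right in one set should do so in the other. We can conclude that the classifier recovers the side at about its held-out accuracy, and use the aligned analysis as planned.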